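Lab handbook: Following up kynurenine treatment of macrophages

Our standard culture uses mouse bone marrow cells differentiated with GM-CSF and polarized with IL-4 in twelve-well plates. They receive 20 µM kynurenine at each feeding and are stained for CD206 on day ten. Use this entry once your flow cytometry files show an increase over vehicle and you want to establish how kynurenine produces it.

A quick report crediting the aryl hydrocarbon receptor could name the wrong molecule and receptor. These cells turn kynurenine into quinolinate, the likely mediator, with proposed signaling through NMDA receptors, Foxo1 and PPARγ.

1. Run vehicle, kynurenine and equimolar quinolinate with and without UPF648, which interrupts conversion by inhibiting kynurenine 3-monooxygenase.
2. Confirm by mass spectrometry that quinolinate production drops, because a failed block proves nothing.
3. Compare CD206. If kynurenine stops working while quinolinate still works, conversion is required. If kynurenine survives a verified block, pursue direct signaling or another metabolic branch.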